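What if a control responds to the experiment? The inhibitor CHIR99021 blocks the kinase GSK3β, and can also reduce its amount, for unknown reasons. Anyone who demands an unchanged total on a western blot may therefore discard cultures in which the drug worked.

Plant biologists set the zero of the peroxide sensor HyPer7 with the reductant DTT. In leaves with disturbed redox balance, DTT can oxidise the sensor instead, probably by provoking peroxide production, so oxidation is understated. In both cases, a supposed fixed point moves.

Try this exercise.

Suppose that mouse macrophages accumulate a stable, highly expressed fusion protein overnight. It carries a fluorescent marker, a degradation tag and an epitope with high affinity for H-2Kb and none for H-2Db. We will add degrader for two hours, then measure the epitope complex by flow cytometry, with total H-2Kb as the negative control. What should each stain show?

Solution: Total H-2Kb, like total kinase or the DTT zero, is assumed constant while lying within the treatment's reach. If it moves, a good experiment looks faulty. The analogy cannot give the direction, which is a fact about class I: these molecules need peptides for export and stability, and the supply is probably limiting.

Expect the complex to rise, and total H-2Kb probably to rise too, because a burst of good peptide can add molecules to the surface. The evidence for the second rise comes from a single line, so its size must be measured. Do not call it general upregulation or divide by it. Use H-2Db and parental cells as the negative controls, each with degrader and vehicle. Both should stay flat if the effect comes from this epitope.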